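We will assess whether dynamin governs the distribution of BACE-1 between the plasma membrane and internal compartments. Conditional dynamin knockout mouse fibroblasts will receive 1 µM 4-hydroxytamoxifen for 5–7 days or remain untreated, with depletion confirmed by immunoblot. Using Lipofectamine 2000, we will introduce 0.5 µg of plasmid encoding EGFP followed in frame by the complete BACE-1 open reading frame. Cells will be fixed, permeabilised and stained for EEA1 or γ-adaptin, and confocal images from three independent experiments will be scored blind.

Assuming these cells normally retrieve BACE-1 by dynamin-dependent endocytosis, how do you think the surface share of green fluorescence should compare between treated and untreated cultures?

Blocking retrieval should leave more BACE-1 at the surface, but I need to check that the green signal follows the enzyme. BACE-1 is a type I membrane protein that begins with a cleaved signal peptide and a furin-cleaved propeptide, and this construct puts EGFP ahead of both. If the displaced signal fails, the fusion never enters the secretory pathway properly. If it works, processing should separate EGFP from mature BACE-1. Either way, little fluorescence marks the protein that dynamin retrieves.

Would using the same construct in both cultures cancel that error? It wouldn't, because both would have lost the signal of interest. I also wonder about overexpression saturating retrieval, but that would mainly blunt a difference, and it matters only once the tag travels with BACE-1.

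I therefore expect a low surface share of green in both cultures, with little or no difference and mostly cytoplasmic fluorescence, possibly also nuclear or ER-associated, even if native BACE-1 accumulates at the surface. I'd move EGFP to just after the propeptide cleavage site, or to the C-terminus after checking that sorting is preserved, and confirm an intact fusion by GFP immunoblot. That construct, or surface biotinylation of BACE-1, should reveal the increase.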